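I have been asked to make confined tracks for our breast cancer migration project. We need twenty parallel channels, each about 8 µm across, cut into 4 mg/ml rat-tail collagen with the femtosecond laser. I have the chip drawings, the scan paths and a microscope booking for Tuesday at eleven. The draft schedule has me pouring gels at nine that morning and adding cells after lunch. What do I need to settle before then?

I must move casting to Monday morning and keep the gels hydrated for about 24 hours before writing. The laser opens each lumen with a bubble, and in newly set collagen the lumen closes as that bubble collapses, probably because the network is still weak. Day-old gel should hold my 8 µm channels. The minimum wait is unknown, so I won't trim it untested. Since gas can linger for two hours and mimic success, I'll let it clear, then confirm that fluorescent beads flow through before adding cells.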